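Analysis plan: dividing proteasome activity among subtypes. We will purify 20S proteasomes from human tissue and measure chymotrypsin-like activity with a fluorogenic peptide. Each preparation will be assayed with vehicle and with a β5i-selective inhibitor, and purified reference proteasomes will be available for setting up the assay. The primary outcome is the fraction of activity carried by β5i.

The inhibitor will be PR-957, with its dose checked on the β1–β2–β5i intermediate. In purified human 20S preparations, this subtype needs more PR-957 for full inhibition than immunoproteasome or the β1i–β2–β5i intermediate. A minimal dose set on immunoproteasome could therefore credit some of its activity to standard proteasome.

1. We will titrate standard proteasome, immunoproteasome, β1–β2–β5i and a known standard/β1–β2–β5i mixture with our peptide. A parallel β1–β2–β5i series will include a β1 inhibitor.
2. We will retain the immunoproteasome dose if it blocks the intermediate. Otherwise we will try more, starting with 1 µM for 30 minutes at 37°C, and reject any dose that inhibits standard β5.
3. We will calculate the sensitive fraction as 1 − (inhibited rate / vehicle rate). For the mixture, this must match the intermediate's share, calculated from the components assayed separately.

Tissue remainders will be reported as "PR-957-resistant activity". If no dose is selective, or the β1 inhibitor removes the intermediate's remainder, we will measure β5i with an activity probe.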